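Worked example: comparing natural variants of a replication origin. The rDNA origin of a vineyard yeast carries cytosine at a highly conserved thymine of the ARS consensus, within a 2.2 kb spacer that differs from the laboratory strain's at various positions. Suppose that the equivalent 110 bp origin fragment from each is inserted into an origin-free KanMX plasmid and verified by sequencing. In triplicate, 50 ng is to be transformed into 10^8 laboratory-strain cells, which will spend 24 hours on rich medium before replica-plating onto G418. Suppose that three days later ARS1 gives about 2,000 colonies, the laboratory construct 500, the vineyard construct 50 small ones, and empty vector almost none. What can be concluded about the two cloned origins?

An origin-free plasmid is diluted out as yeast divide, so colonies on G418 require an insert that supports repeated replication. A weak origin gives fewer colonies, and smaller ones, because daughter cells often lack the plasmid. The nearly empty vector plates and 2,000 ARS1 colonies show that the assay distinguishes these outcomes.

Could the vineyard strain use another site in its 2.2 kb spacer? That would matter for a claim about the whole spacer, but we are comparing two equivalent, sequence-verified fragments in the same vector and host. A site absent from both plasmids cannot alter their relative performance.

Both fragments therefore function as origins, and the vineyard version is much weaker. It gives one tenth as many transformants as the laboratory version, with yields of 2.5% and 25% of ARS1 respectively, and its small colonies independently indicate poorer plasmid maintenance. The thymine-to-cytosine change in the consensus, where the origin recognition complex binds, is the likely cause.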